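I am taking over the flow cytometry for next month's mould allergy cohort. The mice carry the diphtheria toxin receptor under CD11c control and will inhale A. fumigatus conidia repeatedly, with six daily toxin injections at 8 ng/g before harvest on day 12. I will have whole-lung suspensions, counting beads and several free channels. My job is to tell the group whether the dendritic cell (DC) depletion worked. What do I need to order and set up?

My DC count will come from drawing a gate around MHCII+CD11c+ cells and scaling the events to the beads, so it will be the sum of several populations. Under this regimen they move in opposite directions. Conventional DCs decline, CD64+ inflammatory DCs climb above control levels, and the sum does not fall even though the toxin works. Narrowing to CD11b+ DCs won't help me, because the CD64+ cells sit there too.

First, I need antibodies that take that sum apart: XCR1 for cDC1s, CD11b and Mgl2 for cDC2s, and CD64, alongside MHCII and CD11c. A spare channel can go to CD26, which is a workable way to tell cDC2s from CD26-low inflammatory DCs.

Second, I will remove macrophages using MerTK and Siglec-F. Dumping everything CD64+ would throw away the very DCs that increase.

Third, I must reserve wild-type mice for the same conidia and the same toxin. For both genotypes I will plot each subset's number and proportion next to the totals.

Fourth, I will confirm toxin activity by the loss of cDC1s, plasmacytoid DCs and alveolar macrophages. Interstitial macrophages should persist, so finding them is no cause for alarm.

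I should also watch my wording. Nobody knows why the CD64+ DCs rise. They might be new arrivals, or some might be surviving cDC2s that have lost Mgl2 and gained CD64. I can write that there are fewer Mgl2+ cells, but I cannot claim they all died.

If cDC1s and alveolar macrophages persist, I will check the toxin, dosing and genotypes. If totals and subsets drop together without a CD64+ gain, nothing is being hidden. If conventional subsets drop and CD64+ DCs rise, I will tell the group that the toxin worked and show both changes, whatever the total says.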